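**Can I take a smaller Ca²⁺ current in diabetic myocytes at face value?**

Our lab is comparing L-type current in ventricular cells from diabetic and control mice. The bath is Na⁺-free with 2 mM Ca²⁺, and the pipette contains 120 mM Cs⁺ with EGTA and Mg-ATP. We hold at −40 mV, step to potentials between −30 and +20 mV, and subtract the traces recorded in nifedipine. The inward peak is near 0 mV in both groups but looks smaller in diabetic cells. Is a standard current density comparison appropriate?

**Top answer**

Yes, the standard comparison fits this experiment.

Those solutions would be a concern if you were holding near −100 mV to measure the small, TTX-sensitive Ca²⁺ current through Na⁺ channels. In that setting, Cs⁺ exits through the same channels and can outweigh the Ca²⁺ coming in, so the pipette needs impermeant NMDG⁺ instead.

You hold at −40 mV, however, where cardiac Na⁺ channels are inactivated. They provide essentially no route for either ion during your steps. Your L-type peak also lies well below its reversal potential, so it is dominated by Ca²⁺ entry. Keep the Cs⁺, which is doing its intended job of suppressing K⁺ currents, and proceed as follows.

1. Apply the same limits for leak and series resistance to both groups.
2. Use records taken at a similar time after break-in. L-type current runs down, and unequal delays can create an apparent difference.
3. Subtract the trace at steady nifedipine block from the matching predrug trace, and find the inward peak at every voltage.
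4. Express each peak relative to the capacitance of its cell, since diabetes can alter myocyte size.
5. View the individual current–voltage plots, then calculate group means with confidence intervals.
6. Test the group effect across the curve, either using one mean curve per mouse or using a mixed model with cells nested within mice.

If the reduction holds up, report it as lower L-type current density in the diabetic group, and state the holding potential and temperature. Whole-cell amplitude alone will not tell you whether there are fewer channels or whether they open less often, but you have no reason to repeat the recordings with another internal cation.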